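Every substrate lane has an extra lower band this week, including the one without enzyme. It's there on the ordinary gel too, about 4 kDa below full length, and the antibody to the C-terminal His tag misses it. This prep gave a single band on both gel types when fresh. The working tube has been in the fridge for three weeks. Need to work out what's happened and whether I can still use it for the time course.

The substrate has almost certainly been clipped in the fridge by a trace protease, losing about 4 kDa from the C terminus along with the His tag. The band's presence without enzyme and on the ordinary gel rules out a kinase effect or a Phos-tag artefact. I shouldn't use this tube for the time course, because the fragment may have lost sites and its shifted forms could overlap the full-length bands.

1. I'll run a frozen aliquot, if there is one, beside the fridge tube on an ordinary gel. If it gives a single band, I can go ahead with that.

2. If both are clipped, I'll make a fresh prep with protease inhibitors, keep it cold and add ion exchange or gel filtration to remove the protease. Fresh, filtered buffers will guard against microbial growth, the other likely source.

3. If this tube is all I have and time is short, I can recapture the full-length protein on nickel resin, since the untagged fragment should flow through unless the protein oligomerises. I'll desalt it, check it on a gel and use it that day.

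From now on I'll keep single-use aliquots in 10% glycerol at −80 °C. The time course should include no-enzyme samples at the first and last points, to show that nothing is being clipped during the incubation.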